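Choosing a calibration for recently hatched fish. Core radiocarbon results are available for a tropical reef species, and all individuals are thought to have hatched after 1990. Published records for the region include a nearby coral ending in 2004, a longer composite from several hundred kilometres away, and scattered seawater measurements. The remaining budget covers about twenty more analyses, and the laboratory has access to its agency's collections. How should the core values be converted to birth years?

Build a local reference from known-age otoliths in the agency's collections. Spend about fifteen analyses on the same or an ecologically similar species, spread from 1990 onward, and reserve five for gaps and repeats. Use young-of-year, yearlings or the outer 0.2 mm of adult otoliths with known capture dates, from water like your species' nursery.

Include several from before 2005, and pool them with the nearby coral only if slope and level agree. Even a tightly fitting coral can be offset from local fish, and its site won't tell you which way. One reading 5‰ high makes fish about two years too young.

Regress Δ14C on the midpoint of formation, then invert the fit, carrying both measurement error and reference scatter. Expect roughly two to four years' uncertainty either way, and use ring counts to exclude matching values on the 1960s rise.

If neither juveniles nor adult edges are available, use the composite, adjusted for its offset from the coral where they overlap, with wider intervals because both may differ from your fish. Avoid extrapolating the coral beyond 2004, and keep the seawater values as a cross-check.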